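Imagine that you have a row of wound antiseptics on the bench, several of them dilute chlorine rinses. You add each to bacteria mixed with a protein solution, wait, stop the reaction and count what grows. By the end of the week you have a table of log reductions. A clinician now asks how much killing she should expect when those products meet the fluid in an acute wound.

Before you answer, ask what else the chlorine could react with in your tube. With just a little albumin, you may overestimate killing by a factor of a thousand or more. With plenty of albumin and red cells, you may underestimate it, even though total protein resembles that of exudate. Composition is what counts. The likely reason is that exudate's broken-down proteins consume chlorine more readily than folded albumin, while red cells consume too much.

So we supply peptides, and we do it through the liquid that carries the bacteria. Ordinary diluent has just 1 g/L peptone. Replace it with sterile broth made from 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, at pH 7.2. That is the step to remember.

Next, give one volume of this suspension two minutes with one volume of 3 g/L bovine serum albumin, without red cells. Add eight volumes of antiseptic. You now have 2 g/L peptone and 0.3 g/L albumin. Neutralize at 1, 5 and 15 minutes to distinguish slow killing from none. Include the standard clean and dirty loads too. Expect dilute chlorine to shift greatly between them, and 10% povidone-iodine hardly at all.

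The evidence for this recipe is thin, so check it when you can. Put pooled, centrifuged, sterile-filtered exudate in the albumin's place, with bacteria in ordinary diluent. Keep acute and chronic pools apart, and note any collection dilution. Choose a product that kills partially, since total success or failure conceals differences.

For each pair, calculate the artificial-load log reduction minus the exudate value, and plot it against the pair's mean. A positive average means you are overstating efficacy. Give its confidence interval and the limits of agreement, the mean difference ± 1.96 standard deviations. A broad interval spanning zero leaves equivalence unproven.

Then tell your clinician the limits. This approximates diluted acute exudate, may understate killing in diluted chronic exudate, and has not been validated for undiluted fluid, bleeding wounds or biofilms.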